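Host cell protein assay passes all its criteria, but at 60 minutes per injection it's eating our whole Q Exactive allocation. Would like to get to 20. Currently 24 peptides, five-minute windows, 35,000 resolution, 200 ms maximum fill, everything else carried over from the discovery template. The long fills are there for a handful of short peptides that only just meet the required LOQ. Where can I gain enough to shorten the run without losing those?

I would look first at collision energy for those short peptides. Discovery templates usually use NCE 27 or 28, which can break their useful y ions into small fragments, so the long fills may be compensating for avoidable losses. On a Q Exactive Plus, short 2+ peptides ending in Arg near m/z 400 to 460 usually do best at a direct CE of 10 to 12, about half what NCE 27 delivers. Other peptides and models may differ, so run the standards from direct CE 10, the minimum, in steps of two until signal falls. If it falls from the start, use 10. Enter each optimum in the inclusion list. If the quantifier signal doubles, 100 ms gives you what 200 ms does now.

Next, reduce overlap. Compress the gradient around your targets, remeasure retention times and narrow the windows to 60 to 90 seconds. With 24 light and heavy pairs spread over 15 minutes, expect around three to five concurrent precursors, and more in clusters. At 35,000, fills up to about 110 ms cost no extra time, so eight precursors take roughly 1.2 seconds, giving ten points across a 12 second peak. Sharper peaks should also help sensitivity.

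Where it remains crowded, run strong peptides at 17,500 and 50 ms, reserving long fills for the weak ones. Check that those actually reach maximum fill, and raise the AGC target if they stop early. Trim loading and equilibration too, as these can consume half a short run.

Before revalidating, compare both methods using LOQ spikes in product matrix, watching for suppression by coeluting product peptides and for carryover. If one or two fail, flatten the gradient around them and accept 25 to 30 minutes.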